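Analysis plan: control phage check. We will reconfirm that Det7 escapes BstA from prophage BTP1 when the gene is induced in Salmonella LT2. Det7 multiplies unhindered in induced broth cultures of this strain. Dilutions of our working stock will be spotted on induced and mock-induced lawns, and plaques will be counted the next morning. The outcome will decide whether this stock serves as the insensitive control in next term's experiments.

Choice of assay. Full plaque formation does not always justify saying that a phage escapes. In laboratory enteric hosts such as E. coli, chromosomally induced BstA often restricts multiplication in broth more than spot tests suggest, so an uncharacterized pair would need both measurements. Det7, however, already grows freely in broth on this induced strain. Its escape holds in both formats, and plating is enough to reconfirm it.

Measurements. Three independent cultures will each supply an induced lawn and a mock-induced lawn. Both lawns will receive equal volumes from the same tenfold dilution series. We will count spots with well-separated plaques and record plaque size.

Calculation. Titer is the plaque count multiplied by the dilution factor and divided by the spotted volume in milliliters. Efficiency of plating is the induced titer divided by the mock-induced titer, calculated separately for each culture.

Decision. If the ratios lie near one, within counting variation, and the plaques look alike, we will accept the stock as our insensitive control on the plate results alone.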